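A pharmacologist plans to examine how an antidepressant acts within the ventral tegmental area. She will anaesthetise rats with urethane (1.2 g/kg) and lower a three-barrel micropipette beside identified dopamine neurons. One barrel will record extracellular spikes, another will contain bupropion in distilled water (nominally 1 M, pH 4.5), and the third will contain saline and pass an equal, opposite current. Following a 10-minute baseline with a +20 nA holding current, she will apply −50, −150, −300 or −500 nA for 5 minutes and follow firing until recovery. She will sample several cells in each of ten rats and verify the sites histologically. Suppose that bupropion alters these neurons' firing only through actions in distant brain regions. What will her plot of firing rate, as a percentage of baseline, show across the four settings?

Iontophoresis delivers a small amount of drug to the immediate surroundings of the pipette tip. It tests whether the recorded neuron, or the terminals and cells close to it, respond to that drug. The amount is far too small to reach effective concentrations in distant regions. If bupropion acts on these neurons only through such regions, local application cannot engage its mechanism.

The polarity deserves attention. Bupropion is an amine with a pKa of roughly 8, so it is almost entirely cationic at pH 4.5. Positive current ejects it and negative current retains it. As written, the +20 nA holding current would deliver a little drug during baseline, and the four negative settings would hold it back while expelling anions such as chloride. This would matter greatly if the drug had a local action. Under the stated supposition it has none, so neither delivering nor withdrawing it changes firing.

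Currents of several hundred nanoamperes can affect a neuron directly, but the saline barrel passes an equal and opposite current, which should largely cancel that effect. Urethane provides long, stable anaesthesia, so little systematic drift is expected over a five-minute application.

The polarity does limit what she could infer, since a locally active drug might also appear ineffective if it were never ejected during the test. To use the result as evidence for a distant action, she should retain with negative current, eject with positive current, and confirm that the cells respond to a locally applied agent such as dopamine and to systemic bupropion.

Her plot will be essentially flat, at about 100% of baseline at −50, −150, −300 and −500 nA, with ordinary scatter and no current-dependent trend.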